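An auditory neuroscientist would naturally assume that a result repeated in new listeners is secure. Yet the network layer that best matches a brain region can replicate well and still change when regression is replaced by similarity analysis. The first reweights the network's features, while the second takes them as they come.

Chemists classify rings in excited molecules by calculated magnetic shielding. A popular method can pass its spin diagnostic and still label a ring antiaromatic where a fuller treatment finds it nonaromatic. The reason is unknown. What these cases share is that checks within a method miss disagreement between methods.

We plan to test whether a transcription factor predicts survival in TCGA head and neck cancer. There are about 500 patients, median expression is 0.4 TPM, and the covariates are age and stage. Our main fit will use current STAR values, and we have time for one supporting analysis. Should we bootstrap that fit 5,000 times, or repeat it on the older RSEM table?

The main estimate rests on one way of computing its input, and resampling carries that choice into every draw.

| Field | Fixed choice | Reassurance | Claim at risk |
|---|---|---|---|
| Hearing | Metric | New listeners | Best layer |
| Chemistry | Electronic method | Spin diagnostic | Ring label |
| Cancer | RNA pipeline | Bootstrap | Prognostic value |

With few reads, counting rules probably compete with biology, so the bootstrap could lend confidence to a fragile verdict. Unlike the chemists, we have neither a preferred method nor a known direction of error.

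Take the second option. On limited evidence, STAR and RSEM values for a weak gene can correlate at only about 0.4 and lead to different survival conclusions. Match primary tumours by patient, then calculate the correlations and median-split agreement, for which chance gives about half. Standardize both sources and fit Cox models with identical patients and covariates. Report the agreement and both hazard ratios per standard deviation, keeping STAR primary whichever proves significant.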